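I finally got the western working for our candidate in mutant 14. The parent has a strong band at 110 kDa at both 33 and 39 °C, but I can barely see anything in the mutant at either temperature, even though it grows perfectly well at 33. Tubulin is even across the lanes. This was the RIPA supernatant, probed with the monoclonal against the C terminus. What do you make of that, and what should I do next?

My best bet is that the mutation destabilizes the protein even at 33 °C, and that the little remaining is enough for growth until heat reduces its activity or raises demand. That is common in temperature-sensitive mutants and encouraging for your candidate, although this blot only shows loss of a soluble C-terminal epitope.

Check where the mutation lies first. A substitution in the epitope, or a stop, frameshift or splice change that removes it, could hide a working protein. The protein could also be in the RIPA pellet. Finally, it may really be absent and needed only at 39 °C, which becomes the leading explanation if you have an early stop.

For the next blot, grow both lines at 33 °C and after about 6 and 24 hours at 39 °C. Lyse one set directly in hot 2% SDS, and run it beside equal cell equivalents of RIPA supernatant and pellet. Include parent lysate diluted to 50, 25, 10 and 5%, since a further drop on warming could be hiding at your detection limit. Probe the uncut membrane with your monoclonal and, if available, an N-terminal antibody. Signal recovered in SDS or the pellet means poor solubility, while a strong band with only the N-terminal antibody means epitope loss.

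If it is scarce by every method, do RT-qPCR and try 10 µM MG132 for 4 to 6 hours at 33 °C. Normal RNA and a strengthening band point to degradation, though a slowly made protein may barely recover in that time. Low RNA suggests nonsense-mediated decay or reduced transcription, so sequence the cDNA.

Meanwhile, test whether wild-type cDNA restores growth at 39 °C, if you haven't already, because that ties the gene to the phenotype. Then knock it out in the parent at 33 °C. If knockouts die, mutant 14 is probably living on residual protein. If they grow at 33 and fail at 39 °C, the cells need this protein only when hot.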